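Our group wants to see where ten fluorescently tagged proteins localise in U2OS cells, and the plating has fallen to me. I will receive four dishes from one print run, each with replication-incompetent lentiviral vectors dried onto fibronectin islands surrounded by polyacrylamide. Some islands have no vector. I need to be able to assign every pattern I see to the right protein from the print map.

My habit would be to wash before and after plating, but that can worsen cross-contamination. Dried vector seems to stay put, and a wash may drag it, or cells holding it, elsewhere. I will add cells straight onto unrinsed gels, wait 30 minutes at room temperature without touching them, and incubate them in the medium they arrived in.

This default rests on qualitative HEK293 experience, and U2OS cells could differ. I will therefore rinse two dishes and compare the proportion of fluorescent cells on vector-free islands, adopting washes only if they lower it.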